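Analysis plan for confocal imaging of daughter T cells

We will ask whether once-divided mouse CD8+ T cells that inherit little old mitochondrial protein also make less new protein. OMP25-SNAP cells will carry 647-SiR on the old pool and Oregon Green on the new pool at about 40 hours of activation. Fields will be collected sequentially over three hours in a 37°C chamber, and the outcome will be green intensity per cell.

We will capture the synthesis images immediately after washing, staggering the staining of wells to allow this. Signal must clearly exceed that in tag-negative and freshly blocked wells. A heated stage is a warm rest: essentially all these cells label initially, but autophagy removes the signal from those with little old protein within roughly two hours, so late fields could falsely suggest absent synthesis.

Subsequent images will form a chase, comparing background-corrected retention under 20 nM bafilomycin A and vehicle. Only each well's earliest clean images will enter the synthesis comparison.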